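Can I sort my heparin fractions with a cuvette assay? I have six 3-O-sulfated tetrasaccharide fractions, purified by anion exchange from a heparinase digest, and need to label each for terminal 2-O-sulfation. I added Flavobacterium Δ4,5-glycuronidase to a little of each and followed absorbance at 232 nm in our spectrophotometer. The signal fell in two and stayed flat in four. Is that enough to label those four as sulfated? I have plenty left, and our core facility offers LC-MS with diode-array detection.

No. A falling signal supports a free 2-OH, but a flat one leaves the question open. This enzyme often fails on 3-O-sulfated tetrasaccharides that have no terminal 2-O-sulfate, whether you watch it in a cuvette or on a column. Its preference for 6-O-sulfate on the next glucosamine is probably part of the reason. Use Δ4,5 2-O-sulfatase, which removes the very group you are asking about.

1. Keep some of each fraction untagged, and tag another portion with sulfanilic acid.

2. Start from the conditions used for tagged digests. Dilute 100 µL three- to fivefold in 5 mM sodium phosphate, pH 7.0, add 20 milliunits of sulfatase with no glycuronidase, and leave it for 24 hours at room temperature. Run an untreated portion and, if possible, a known 2-O-sulfated tetrasaccharide.

3. Take these to the core for LC-MS, monitoring 265 nm. A positive result is loss of the parent with growth of a product 79.96 Da lighter. After correction for ion-pairing adducts, m/z drops by 79.96 divided by the charge. Insist on a retention change, because sulfate can also fall off in the ion source. An unaffected peak is probably 2-OH.

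4. Match losses to gains, since the product may land on a peak already present. Partial conversion may mean coeluting isomers, which are easier to pair with their products across fractions containing different proportions.

5. Collect diode-array spectra of the untagged portions. A terminal 2-O-sulfate moves the maximum near 232 nm about 2 nm shorter. That is a small shift, so run known compounds of both types under identical conditions.

6. Label a tube definitively only when both tests agree, and mark the rest tentative. Do not demand glycuronidase cleavage after desulfation, because the product may still resist.

This settles only the 2-position of an unsaturated end. Confirm any important new structure with a standard or NMR.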